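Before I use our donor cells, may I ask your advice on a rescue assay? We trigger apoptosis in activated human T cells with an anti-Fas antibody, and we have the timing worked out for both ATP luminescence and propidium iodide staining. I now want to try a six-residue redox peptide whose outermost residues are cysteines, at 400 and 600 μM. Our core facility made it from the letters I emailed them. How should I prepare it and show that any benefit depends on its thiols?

Ask the core what is on each end of the peptide, and compare that with the published material. Given only letters, they probably left a free amine and a free acid. At your doses, expect that form to harm T cells instead of rescuing them, even if the capped version protects. Have it remade acetylated and amidated, along with a capped cysteine-to-serine analog to test thiol dependence.

The toxicity is not well quantified, and a harmless analog cannot rule it out. Run the cysteine peptide without antibody at 10–600 μM in otherwise identical cultures. Proceed where viability, calculated as 100 × (treated − blank)/(untreated − blank), is at least about 90%.

To prepare the capped peptide, incubate it at 37°C for 30 minutes with one or more dithiothreitol molecules per disulfide. Confirm free thiols with Ellman's reagent, correcting for dithiothreitol's own signal, and put the same carryover into all controls. Add peptide and antibody simultaneously. Lower propidium iodide staining without preserved ATP may mean that death has only been postponed.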